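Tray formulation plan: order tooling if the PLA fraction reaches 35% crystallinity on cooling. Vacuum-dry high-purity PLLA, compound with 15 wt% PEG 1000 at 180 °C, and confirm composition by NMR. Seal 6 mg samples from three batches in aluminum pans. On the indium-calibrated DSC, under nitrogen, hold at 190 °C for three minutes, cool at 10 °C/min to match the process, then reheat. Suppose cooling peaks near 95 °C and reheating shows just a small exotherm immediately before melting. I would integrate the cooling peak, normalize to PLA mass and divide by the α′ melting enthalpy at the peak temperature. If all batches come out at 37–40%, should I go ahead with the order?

The margin over 35% is narrow, so we need to trust both the measured heat and the number we divide it by. PEG 1000 crystallizes far below 95 °C and should not contribute its own crystallization heat to that peak. NMR supports the mass correction. Drying, nitrogen and a short hold limit degradation, and integrating on cooling avoids counting crystals formed during reheating. Using the enthalpy at the crystallization temperature is also appropriate.

The remaining assumption is that the crystals are α′. In neat PLLA, crystallization near 95 °C would make that reasonable. However, PEG does more than speed crystallization. By increasing chain mobility and lowering the equilibrium melting point, it can allow the more ordered α form to grow at lower temperatures. With 15% PEG, we could have a mixture or mostly α at a temperature where neat polymer gives α′.

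Does the small exotherm before melting settle this? It is consistent with α′ reorganizing into α, so some α′ is probably present. It does not tell us the proportion, because a mixture can produce the same feature, and overlapping melting obscures its size.

This matters because α releases roughly 20 to 30% more heat per gram of crystal. If the crystals were entirely α, our 37–40% would become roughly 30–32%. Even a quarter to a half of α could consume the margin. Agreement among three batches would not help, since all would share the same incorrect denominator.

I would hold the order for one check: run wide-angle X-ray scattering on samples given the same cooling program, without reheating, to estimate the proportions of the two forms and recalculate with the appropriate enthalpy. Order if the result still clears 35%. I cannot say that the formulation fails, but I am fairly confident that the risk of overestimating crystallinity is too large to commit to tooling yet.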